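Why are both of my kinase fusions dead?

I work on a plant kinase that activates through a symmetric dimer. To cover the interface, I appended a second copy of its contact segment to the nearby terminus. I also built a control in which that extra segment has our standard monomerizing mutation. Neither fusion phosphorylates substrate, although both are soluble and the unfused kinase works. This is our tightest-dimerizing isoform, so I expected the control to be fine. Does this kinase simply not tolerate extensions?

You cannot conclude that yet, because your control may still bind. In the mutant homodimer, both subunits carry the defect. In your fusion, only the tail does, and it is tied next to an undamaged surface.

The fraction left open is roughly 1/(1 + C/K), with C the tail's effective concentration and K its dissociation constant when free. Suppose C is 10 mM. Even a feeble K of 1 mM leaves only about a tenth open. Choosing your tightest isoform offers no guarantee either, since it may hold the tail more tightly too.

Shuffle the segment so that its key contacts fall out of register, leaving the linker and amino acid composition unchanged. Assay this beside the native-tail and unfused kinases, matching concentration, isoform, activator and buffer.

If the shuffled version has normal activity, the extension is tolerated, the native block is specific, and your mutant probably retains some binding. If it is also dead, try a second shuffle and a linker-only fusion to separate accidental binding from damage caused by the extension.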